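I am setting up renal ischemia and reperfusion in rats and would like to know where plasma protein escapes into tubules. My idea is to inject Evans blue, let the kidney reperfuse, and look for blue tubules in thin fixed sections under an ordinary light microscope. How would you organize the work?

Build the map on albumin immunostaining. In Sprague Dawley rats given 45 minutes of warm arterial clamping and an hour of reperfusion, the kidney turns dark blue, yet the leaked dye is invisible by brightfield in thin fixed sections. A tally of blue tubules therefore misses widespread leak.

Still give the dye about five minutes before unclamping, and give it to nonischemic controls too. Photograph the halved kidneys for gross leak, and use blue red cells in unstained sections to trace blood that entered after injection.

For the map, quench endogenous peroxidase and apply rabbit monoclonal anti-albumin at 1:1000 overnight at 4 °C, followed by a peroxidase-linked secondary and diaminobenzidine (DAB). Hemoglobin also develops DAB, so include no-primary and DAB-only slides of injured kidney.

If your model differs and you want to score dye, first check that it agrees with specific albumin staining on adjacent sections. Otherwise, report the percentage of tubules in each zone with brown lumens or diffusely brown cytoplasm, disregarding vessels and small absorption droplets.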